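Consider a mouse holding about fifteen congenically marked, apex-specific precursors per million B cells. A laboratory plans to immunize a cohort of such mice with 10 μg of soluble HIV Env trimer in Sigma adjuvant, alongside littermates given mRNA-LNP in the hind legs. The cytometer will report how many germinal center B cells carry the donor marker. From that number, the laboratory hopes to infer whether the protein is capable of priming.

A donor cell is counted only if the protein can activate it, intact epitope reaches it, and the responding tissue is sampled. A zero therefore implicates the protein only when delivery and sampling are adequate.

Copying the mRNA route does not ensure this, because this formulation can fail intramuscularly yet prime intraperitoneally at an equal dose. The mechanism remains unproven.

It follows that the deciding group should receive protein intraperitoneally, with spleens analyzed at days 8 and 13. A further intramuscular protein group, read in inguinal nodes, then shows how much route matters for this preparation.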